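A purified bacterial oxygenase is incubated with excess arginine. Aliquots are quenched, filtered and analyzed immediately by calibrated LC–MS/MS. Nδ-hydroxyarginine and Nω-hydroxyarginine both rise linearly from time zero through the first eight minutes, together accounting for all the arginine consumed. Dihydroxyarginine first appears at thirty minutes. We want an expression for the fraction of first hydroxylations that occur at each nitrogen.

The usual approach equates the ratio of product slopes with the enzyme's site preference. Its weakness is that it assumes each isomer comes only from arginine. Once dihydroxyarginine is present, it can revert to monohydroxy forms without enzyme, and one must age and reanalyze the quenched samples to expose that contribution. A rate balance shows whether this matters here.

Let A be the concentration of the Nδ isomer, B that of the Nω isomer and D that of the dihydroxy product. Each isomer is formed directly at a rate v, consumed by further oxidation at a rate u, and regenerated from D with decay constant k and yield f:

dA/dt = vδ − uδ + fδ·k·D

dB/dt = vω − uω + fω·k·D

The amount supplied by reversion is therefore f·k·∫D dt. It requires D to form first, and so it builds up with a lag.

In this experiment, both isomers accumulate without a lag, well before D appears. Over the first eight minutes the integral is effectively zero, and the quenched aliquots contain no D to decay during handling. The two isomers also account for all substrate consumed, so further oxidation is negligible. The equations reduce to

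A(t) = vδ·t and B(t) = vω·t.

The ordinary calculation is valid, and no aging experiment is needed.

1. Convert each isomer's diagnostic fragment signal to concentration with its own calibration curve.
2. Keep the points from zero to eight minutes.
3. Fit a straight line for each isomer to obtain vδ and vω.
4. Calculate the Nδ fraction as vδ/(vδ + vω) and the Nω fraction as vω/(vδ + vω).
5. Repeat the calculation for independent incubations to estimate the uncertainty.

Draw direct arrows from arginine to both isomers, and label them with these fractions.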